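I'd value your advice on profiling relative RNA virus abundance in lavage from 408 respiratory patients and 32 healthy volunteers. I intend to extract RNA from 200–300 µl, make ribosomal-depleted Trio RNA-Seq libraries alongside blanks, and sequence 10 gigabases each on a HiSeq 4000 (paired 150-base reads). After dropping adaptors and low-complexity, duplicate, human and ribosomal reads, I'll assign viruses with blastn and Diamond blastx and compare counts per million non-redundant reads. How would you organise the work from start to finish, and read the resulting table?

The first consideration is whether counts survive low-input preparation well enough to track viral RNA. Amplification favours some sequences and might shift recovery by roughly a few fold, but that bias largely repeats for the same virus across samples, while viral abundance spans many orders of magnitude. Duplicate removal could impose a ceiling, yet a 10 kb genome with a few hundred possible insert lengths allows millions of distinct read pairs, against about 33 million pairs per library. Provided both mates define a duplicate, serious compression should affect only the heaviest infections, which will still rank high.

Stray reads matter at the other extreme. Blanks reveal reagent contaminants, but the HiSeq 4000 can also misassign roughly 0.1–2% of reads within a pool. This barely changes strong signals, although it can create weak positives beside them. Unique dual indexes largely remove it.

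Finally, inflamed lavage contains more host RNA, so equal viral concentrations can give different read fractions. This would matter for copies per millilitre, but is compatible with the stated aim of relative abundance.

The work can proceed on that basis. Collect and freeze samples consistently, and spread patients, volunteers and extraction blanks across batches and lanes, using unique dual indexes. Record counts at every filter and fix one denominator, preferably non-redundant reads before human subtraction. Merge the blastn and Diamond assignments so that each read counts once, then map to the identified genomes. Require coverage of several separate regions and counts clearly above blanks, flag anything below roughly 0.1–1% of the same virus's highest count in that lane, and check a range of positives by RT-qPCR. Read the table on a log scale as each virus's share of the sequenced RNA. Tenfold and larger differences for the same virus should generally be real, while small differences and comparisons between viruses are more approximate, and a zero means undetected at that depth.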